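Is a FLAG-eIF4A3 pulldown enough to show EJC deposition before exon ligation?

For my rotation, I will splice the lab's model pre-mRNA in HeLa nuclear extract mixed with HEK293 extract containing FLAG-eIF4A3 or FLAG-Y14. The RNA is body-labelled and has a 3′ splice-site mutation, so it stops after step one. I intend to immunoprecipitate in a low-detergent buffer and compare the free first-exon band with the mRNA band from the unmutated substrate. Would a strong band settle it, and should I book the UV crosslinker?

A strong band would not settle it. In that buffer eIF4A3 brings down stalled RNA even when there is nowhere to deposit an EJC, in all likelihood as a passenger on spliceosomal proteins.

Supplement the buffer with 1% Empigen BB, both on the beads and in each wash. That clears the extra signal, while properly deposited complexes remain. You needn't worry about Y14 reaching the RNA only through eIF4A3, as it still recovers both mRNA and stalled RNA with the site. UV hardly alters the outcome.

Have the baits in during splicing, and add two controls: tag-only extract and your mutant with its first exon cut to 15 nucleotides. The complex sits 20–24 nucleotides upstream of the junction, so expect this RNA only with eIF4A3 and only without Empigen.

Your mutation can also reduce step one, making raw bands a poor comparison. Run all of each pulldown against 12% of its input and compute (pulldown − tag-only background) ÷ input signal × 0.12.

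Skip the crosslinker, and call it deposition if both baits recover the full exon, but not the short one, in Empigen.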